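Does a protein leave its preparation carrying only the modifications we intended? One made in red blood cell precursor lysate can collect phosphates from the lysate's enzymes. In a subsequent degradation assay, it reaches a heavily phosphorylated, protected state sooner, so too little seems degradable. Enzymes present during production work on whatever suits them.

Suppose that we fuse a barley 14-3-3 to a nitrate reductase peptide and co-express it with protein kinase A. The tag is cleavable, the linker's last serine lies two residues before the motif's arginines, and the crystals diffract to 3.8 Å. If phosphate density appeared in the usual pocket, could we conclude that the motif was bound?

Here too an enzyme meets several possible targets, and an unplanned product could pass for the planned one. The kinase corresponds to the lysate, and the linker offers the extra site. We could therefore credit the motif with contacts that it never makes.

Limited evidence suggests that this kinase can phosphorylate a linker serine preceding arginines, and that 14-3-3 can bind the segment backwards. For barley this is a suspicion, but the peak alone proves nothing about the motif. Trace the density from the conserved C-terminal tryptophan, count residues to the phosphate, and refine each candidate in both directions. Then remake the linker without serine or threonine, and see whether the density changes.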